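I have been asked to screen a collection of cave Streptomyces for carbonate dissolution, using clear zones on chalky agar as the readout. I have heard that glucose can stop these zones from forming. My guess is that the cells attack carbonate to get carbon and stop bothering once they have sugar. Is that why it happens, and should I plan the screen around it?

I need to separate the effect from my explanation. The effect is real: on minimal agar, glucose suppresses clearing by many cave Streptomyces. At 5 g/l, I should expect only about a third as many positives.

Feeding on carbonate is a possibility that has not been demonstrated. The cells might equally live on agar, asparagine or nutrients carried over with the inoculum, while releasing acids or chelators that glucose represses. A halo won't distinguish these accounts, and my choice of plate doesn't depend on them.

I also shouldn't think of sugar as always inhibitory. On 1:100 nutrient agar it brings out clearing in some strains, though that medium finds far fewer dissolvers than minimal agar without sugar.

What would I lose by dropping glucose entirely? Roughly a tenth of strains clear only when it is present, and I want a full inventory.

My main plate will be minimal agar with 2 g/l CaCO₃ and no added sugar, read after 4 weeks at 28°C. I will run a companion with 5 g/l glucose to catch that minority.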